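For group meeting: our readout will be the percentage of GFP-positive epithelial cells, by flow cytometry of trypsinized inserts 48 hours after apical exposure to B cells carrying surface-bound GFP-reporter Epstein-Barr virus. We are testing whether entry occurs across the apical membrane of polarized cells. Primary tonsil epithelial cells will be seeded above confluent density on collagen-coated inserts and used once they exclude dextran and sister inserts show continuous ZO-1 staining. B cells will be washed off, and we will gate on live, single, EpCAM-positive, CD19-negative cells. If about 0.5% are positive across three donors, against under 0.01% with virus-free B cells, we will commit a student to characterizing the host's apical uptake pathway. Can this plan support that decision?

If virus enters across the apical membrane, I expect a small GFP-positive epithelial population that is absent with virus-free B cells. A result of 0.5% against under 0.01% would fit. What else would give me those numbers?

Residual B cells could carry GFP, but washing and gating on single, EpCAM-positive, CD19-negative cells deal with most of that risk. The virus-free control covers autofluorescence, and three donors argue against a one-off. I would believe that epithelial cells had been infected.

But which ones? At 0.5%, I am looking at one cell in 200, while my evidence for polarity describes the sheet as a whole. Dextran exclusion rules out gross leaks, but could miss a few small defects or poorly sealed cells at the rim. The ZO-1 staining comes from other inserts. Seeding above confluent density adds a particular risk, because surplus tonsil cells can sit on top of the sheet or pile up. Those cells could expose normally basolateral proteins directly to the B cells, while the layer beneath still excludes dextran and shows continuous ZO-1.

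Would there be enough of them? If just 2% of cells were exposed in this way and a quarter became infected, I would get the entire 0.5% with no apical entry at all. I don't know that such cells are present, but the same seeding method could produce them in all three donors, and the virus-free control would stay negative. Once I trypsinize, I lose the positional information that separates the two explanations. More donors or tighter gates would not recover it.

So I can't commit a student on the flow result alone. I would first fix some virus-exposed inserts intact, as early as GFP is detectable, and take confocal stacks of GFP, ZO-1, an apical marker and nuclei, sampling out to the rim. I would score whether each positive epithelial cell sits within the polarized layer with a complete junctional ring, or on top of it, beside a gap or at the edge. If positives concentrate at those irregular sites, the case for apical uptake fails. If they lie mainly within intact, polarized regions across donors, apical entry becomes the best reading, and I would start the student then.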